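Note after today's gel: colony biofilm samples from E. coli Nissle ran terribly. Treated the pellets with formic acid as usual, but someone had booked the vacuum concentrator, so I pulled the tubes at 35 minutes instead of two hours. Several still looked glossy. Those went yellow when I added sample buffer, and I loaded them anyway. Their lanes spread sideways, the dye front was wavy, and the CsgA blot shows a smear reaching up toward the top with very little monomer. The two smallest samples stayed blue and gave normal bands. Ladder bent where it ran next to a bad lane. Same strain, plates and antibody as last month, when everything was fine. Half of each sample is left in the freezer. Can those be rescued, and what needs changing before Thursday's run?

This looks like leftover formic acid, so the frozen halves can probably be rescued. The glossy pellets were still wet, the acid turned the bromophenol blue yellow, and the formate distorted the lanes and neighbouring ladder. The two smallest samples had time to dry.

The rescue depends on what I froze:

- If the halves have no sample buffer, I'll dry them completely. CsgA may have reaggregated, so I'll repeat the formic acid treatment and dry again before adding buffer.
- If they're already in buffer, I'll add 1 M Tris base, 1 µL at a time, until they stay blue. The salt remains, so I'll load less and put sample buffer in the empty wells.
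- If they need lots of base or still smear, I'll precipitate with methanol and chloroform, then redo the formic acid and drying.

Before Thursday, I'll test one rescued sample beside one that stayed blue. I'll also start fresh plates today, since uneven recovery would make rescued samples unreliable for quantification.

For the run itself, I'll book the concentrator for the full two hours plus some slack. Anything still glossy gets 100 µL of water and another drying, and nothing yellow gets loaded. If my slot is cut short, I'll freeze the tubes at −80 °C and finish drying later.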